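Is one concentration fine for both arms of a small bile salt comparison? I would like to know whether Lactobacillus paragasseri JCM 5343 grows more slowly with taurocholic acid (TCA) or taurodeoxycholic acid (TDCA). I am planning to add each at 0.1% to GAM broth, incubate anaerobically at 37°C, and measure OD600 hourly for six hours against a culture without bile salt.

Most people would simply use 0.1% for both and read the tubes hourly, and that is right here. The salt that calls for a lower dose and an advance flow check is glycodeoxycholic acid (GDCA), which anecdotally turns GAM solid over time at 0.1%. You are using only taurine conjugates. TDCA shares GDCA's deoxycholate core, but both it and TCA are usable at 0.1% with your strain, broth and duration. Glance at the tubes for precipitate, as with any turbidity measurement, and run the comparison at equal doses as planned.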